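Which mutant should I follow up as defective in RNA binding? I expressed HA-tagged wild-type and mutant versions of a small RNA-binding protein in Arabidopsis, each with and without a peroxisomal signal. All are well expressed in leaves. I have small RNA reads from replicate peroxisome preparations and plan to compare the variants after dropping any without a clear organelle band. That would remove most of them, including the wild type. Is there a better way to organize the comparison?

Drop that filter, because it can remove your best carriers. Well-expressed HA fusions can stock peroxisomes with RNA while being nearly undetectable there, even with protein-specific antibodies. For each variant, ask whether a known cargo reproducibly accumulates only with the signal, checking its presence in leaves and comparable marker recovery. Reblot using more peroxisomal protein for the fusions than for the marker, titrating because precedent is slim. Follow up variants that lose delivery, but test their binding directly by immunoprecipitation. Missing cargo could also mean failed import, and cargo levels do not measure affinity.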